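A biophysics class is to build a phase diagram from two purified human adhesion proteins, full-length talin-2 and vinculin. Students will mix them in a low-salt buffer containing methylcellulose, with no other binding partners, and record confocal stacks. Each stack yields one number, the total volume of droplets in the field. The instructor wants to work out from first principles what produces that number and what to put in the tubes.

Droplet volume reflects material gathered into a network. A network requires links between talin dimers, so talin needs its dimerisation domain and vinculin must do more than bind. That probably explains why the isolated D1 domain gives no droplets.

Linking also requires vinculin open enough to engage closed talin. In a simple two-state picture, the open fraction is f = 1/(1 + K), where K is the ratio of closed to open molecules. Two head–tail contacts contribute to K. Weakening one can permit detectable binding while leaving too few links for condensation. This is a sketch, but it fits the failure of the familiar N773A/E775A mutant.

It follows that both contacts must be disrupted. Give the students full-length vinculin with N773A/E775A in the head and K944Q/R945Q/K1061Q in the tail. Have them premix it with talin-2, dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, and image after an hour at room temperature, initially trying 1 to 6 µM of each. Other buffers may change the requirement, so include the double mutant for comparison.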